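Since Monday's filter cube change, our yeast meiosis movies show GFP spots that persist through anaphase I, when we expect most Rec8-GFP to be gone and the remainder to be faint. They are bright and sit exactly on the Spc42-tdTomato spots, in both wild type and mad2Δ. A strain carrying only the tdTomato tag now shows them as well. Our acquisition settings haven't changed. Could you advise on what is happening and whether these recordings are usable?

This is almost certainly tdTomato bleeding into the GFP channel through the new cube, since the spots appear in a strain with no GFP. Blue light excites tdTomato appreciably, and a long-pass or multiband emission filter will let that signal through.

1. Check the cube's part numbers. You want a GFP band-pass emission filter, around 525/50, or 510/20 for stricter rejection. If it is already right, check that the filters and dichroic are correctly fitted.
2. Refit the old cube and image the same tdTomato-only cells with both. The spots should largely vanish with the old one.
3. Before changing anything permanently, record tdTomato-only and GFP-only cells with the new cube at your movie settings, as you will need these for correction.

The recordings remain usable for spindle pole separation and anaphase timing, and probably for bulk Rec8 loss if you mask the poles. To recover more, measure the background-subtracted ratio of green to red at the poles in the tdTomato-only strain, then subtract that fraction of the red image from the green. This requires aligned, unsaturated images, and should leave a separate set of control cells blank.

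I would repeat any experiment measuring residual centromeric Rec8. It lies close to the poles in anaphase I and is faint enough that small subtraction errors could create or erase it.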